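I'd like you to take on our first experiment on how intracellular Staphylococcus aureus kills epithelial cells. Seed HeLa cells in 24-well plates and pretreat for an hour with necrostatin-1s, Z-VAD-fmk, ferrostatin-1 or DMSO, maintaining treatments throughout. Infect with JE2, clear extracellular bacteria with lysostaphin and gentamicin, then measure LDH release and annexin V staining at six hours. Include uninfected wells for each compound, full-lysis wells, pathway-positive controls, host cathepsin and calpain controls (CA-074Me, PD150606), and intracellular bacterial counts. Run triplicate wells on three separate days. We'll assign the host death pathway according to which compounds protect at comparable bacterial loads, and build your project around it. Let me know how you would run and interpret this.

For protection to identify a host pathway, we need measurable killing and compounds that act on the host. Lysostaphin and gentamicin should limit attack from outside, uninfected wells cover drug toxicity, and bacterial counts should catch reduced invasion or growth. HeLa cells generally lack RIPK3, so necrostatin-1s may be uninformative, but its positive control should reveal that.

Timing is tighter. Phagosomal escape takes roughly two to four hours, with replication and killing following over several more. If only 10% of cells have lysed by six hours against a 5% background, halving the infection-related death shifts LDH by just two or three percentage points. A short delay could also pass for rescue, and annexin V won't settle the mechanism because it labels ruptured cells too.

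Now consider where the drugs go. An inhibitor at roughly 10 µM in 0.5 mL supplies about 5 nmol. Even ten million bacteria, each secreting a hundred thousand protease molecules, make only about 2 pmol, so there is ample drug to inhibit bacterial enzymes as well. JE2 secretes staphopain A, a papain-like cysteine protease that can contribute to killing from within the cytosol. CA-074Me and Z-VAD-fmk carry groups that react irreversibly with active-site cysteines, and hours of exposure can erode their selectivity. Blocking staphopain could protect cells without changing bacterial counts, and every host control would still behave properly. We could then credit a host protease for a bacterial enzyme's work.

I would run the experiment with two additions. We would extend the readings to roughly ten and twenty-four hours, and test protective compounds directly against staphopain A activity, including the de-esterified forms generated inside cells. Any compound that inhibits it cannot by itself identify a host pathway. I'm unsure how much cross-inhibition will occur, but fairly confident that protection at equal bacterial loads is too ambiguous to build the project on.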